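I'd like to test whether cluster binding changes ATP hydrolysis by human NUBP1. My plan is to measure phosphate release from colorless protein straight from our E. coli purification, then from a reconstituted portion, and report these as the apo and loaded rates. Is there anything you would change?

Change the apo sample. Colorless NUBP1 can already be fully dimeric, whereas chelated protein is a monomer that dimerizes with cluster. Your comparison could miss any effect of that pairing on hydrolysis.

Treat overnight with 100 mM pyridine-2,6-dicarboxylic acid at pH 7.0. Confirm monomer by gel filtration against untreated protein, a mock and a folded mutant lacking the C-terminal cysteines. Remove the chelator, reload a portion, and check that dimerization needs sulfide and those cysteines. Then measure your rates on the chelated monomer and its freshly reloaded counterpart.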